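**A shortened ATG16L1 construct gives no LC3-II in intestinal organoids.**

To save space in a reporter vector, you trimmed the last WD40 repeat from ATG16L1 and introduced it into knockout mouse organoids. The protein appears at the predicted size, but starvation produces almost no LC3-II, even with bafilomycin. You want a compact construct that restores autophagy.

**Likely cause.** An incomplete propeller can be worse than none. It can shut down lipidation and prevent FIP200 binding elsewhere on the protein. Extra bafilomycin cannot preserve LC3-II that never formed.

**Remedy.** Restore the repeat if space allows. Otherwise, remove the whole domain and validate that construct, since one stimulated blot can hide both a delay of hours and poor resting turnover.

1. Establish stable, equally expressing lines beside knockout controls, and confirm that full-length rescue matches parental organoids.
2. Sample 0, 1, 3, 6 and 12 hours after induction, plus 24 for Torin1. Take flux as the gain in loading-normalized LC3-II caused by bafilomycin.
3. Label with azidohomoalanine for 18 hours, chase for two, and compare retention directly across untreated lines 12 hours later. Higher retention indicates weaker degradation.
4. Co-immunoprecipitate FIP200, WIPI2 and ATG5 with and without induction. Loss of either of the first two, with ATG5 retained, suggests failed recruitment.

**Caution.** Domain removal also sacrifices single-membrane lipidation. Reports conflict on its canonical effects, and this guidance derives from HeLa cells, so judge by your organoid measurements.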